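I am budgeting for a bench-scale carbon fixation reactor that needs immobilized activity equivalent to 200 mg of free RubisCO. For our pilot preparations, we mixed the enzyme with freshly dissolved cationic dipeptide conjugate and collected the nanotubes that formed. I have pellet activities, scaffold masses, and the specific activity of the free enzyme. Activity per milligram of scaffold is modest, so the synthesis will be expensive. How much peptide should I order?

Redo the pilot before ordering, because you could overbuy roughly tenfold. Your mixing step exposes RubisCO to peptide monomers, which can inhibit it even though completed nanotubes carry it well.

Let the peptide assemble alone for three days, sediment it (400,000 g, one hour, 4 °C), and replace the monomer-bearing liquid with fresh buffer. Only then bind RubisCO for 16–20 hours in the cold and collect the tubes.

Compute active loading as L = pellet activity / (free-enzyme specific activity × scaffold mass). You need 200/L mg of scaffold. Divide that by the fraction of peptide recovered as tubes to size your order.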